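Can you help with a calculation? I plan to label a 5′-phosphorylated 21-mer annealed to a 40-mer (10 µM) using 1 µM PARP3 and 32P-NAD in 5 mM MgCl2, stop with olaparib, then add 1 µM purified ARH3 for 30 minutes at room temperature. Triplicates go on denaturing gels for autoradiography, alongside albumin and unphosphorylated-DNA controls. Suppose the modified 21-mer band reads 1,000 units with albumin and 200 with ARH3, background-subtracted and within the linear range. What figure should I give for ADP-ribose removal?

The band retains 200 out of 1,000 units, or one-fifth. Before calling the rest removal, I want to know what differs between the tubes besides ARH3 activity. Provided they come from the same labelling reaction, the labelling efficiency, specific activity, olaparib and spontaneous hydrolysis are shared and cancel in the ratio.

Anything carried in with the ARH3 preparation would not cancel. A nuclease could work in 5 mM magnesium and deplete the band, and neither albumin nor the unlabelled, unphosphorylated DNA would reveal it. To explain this loss, though, it would have to attack about 80% of a 10 µM DNA pool in 30 minutes at room temperature. A contaminant at roughly 0.1% of the ARH3, or 1 nM, would need about 8,000 cuts per molecule, more than four per second. That calls for an unusually active contaminant in a purified protein. Also, cutting the DNA leaves the label attached to its 5′ fragment, so I would generally expect shorter radioactive products on the same gel. ARH3 itself needs at most eight turnovers, has the magnesium it requires, and is known to remove ADP-ribose from terminal phosphates. Hydrolysis is much the likelier explanation.

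Residual PARP3 activity would not cancel perfectly either, since it could relabel the freed ends. With olaparib in adequate excess over the enzyme, I expect that to be small.

I would report 80% removal, calculated as (1 − 200/1,000) × 100, relative to the albumin control after 30 minutes with 1 µM ARH3 at room temperature. That is the fraction of DNA-bound ADP-ribose removed under these conditions, and it needs no correction for how much of the DNA was originally labelled.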